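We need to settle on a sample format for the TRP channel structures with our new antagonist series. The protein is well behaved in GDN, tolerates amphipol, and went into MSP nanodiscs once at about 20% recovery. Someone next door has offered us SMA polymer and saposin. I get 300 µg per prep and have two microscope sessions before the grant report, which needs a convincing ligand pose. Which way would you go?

I would use GDN, which has yielded many ligand-bound TRP structures and conserves your protein. Nanodiscs would leave only about 60 µg per prep.

1. Add your most potent soluble antagonist during purification, then top up to 50 to 100 µM before freezing, since micelles sequester ligand. Keep DMSO below 1%.
2. Freeze at about 3 to 5 mg/mL, screen beforehand if possible, and collect in session one.
3. If density is clear, use session two for apo protein or an analogue, to distinguish ligand from lipid or GDN. If the pocket is disordered or occupied by detergent, pool preps for MSP nanodiscs, which need only about 1 mg/mL.

Keep amphipol as a fallback for poor particle distribution. SMA and saposin would need too much optimisation before the report.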